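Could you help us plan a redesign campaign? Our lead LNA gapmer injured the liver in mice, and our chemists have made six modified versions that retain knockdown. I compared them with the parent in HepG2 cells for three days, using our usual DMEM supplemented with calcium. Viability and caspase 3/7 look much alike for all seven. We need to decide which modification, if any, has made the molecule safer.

Your assay must detect the parent before it can show an improvement. The likely obstacle is glucose, which lets hepatoma cells maintain ATP through glycolysis while their mitochondria are injured. Forcing oxidative metabolism can make a harmful gapmer's effects far more visible.

1. Supplement glucose-free DMEM with 10 mM galactose, 10% FBS and 9 mM CaCl₂. Prepare a glucose counterpart for comparison.
2. Titrate the parent, the variants and a mouse-tolerated gapmer to about 3 µM in each.
3. Measure viability and caspases over two to five days, choosing the time that best distinguishes the parent from the tolerated oligo.
4. Subtract blanks, then divide by untreated cells in the identical medium, since growth differs between sugars.
5. Provided untreated galactose cultures are healthy and the controls separate, favor variants that resemble the tolerated oligo across the galactose dose range.

This approach has little validation with gapmers, so check it in HepG2 with any others whose animal outcomes you know. If the parent stays silent, consider mouse-specific off-targets or immune effects, which these cells can miss.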